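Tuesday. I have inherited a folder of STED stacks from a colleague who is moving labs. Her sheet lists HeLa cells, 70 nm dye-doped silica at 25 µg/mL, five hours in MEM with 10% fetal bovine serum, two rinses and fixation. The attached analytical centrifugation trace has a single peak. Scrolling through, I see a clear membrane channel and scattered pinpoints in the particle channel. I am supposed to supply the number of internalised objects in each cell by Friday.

The 10% serum on her sheet is the entry that matters. Had she dosed in bare MEM, I would take little comfort from the centrifugation trace, because silica that stays dispersed in a tube can still build micrometre-sized clumps on cells. Those overload the photodiodes and leave no dips in intensity for the software to cut along. Serum prevents this, probably by coating the particles with protein and making them less adhesive.

Her dose works out at roughly 8 × 10¹⁰ particles per mL, which is a sensible level. Experience with one cell line need not carry over to another, but the pinpoints I have already seen settle that for these HeLa cells. I can use the data as they are.

I will deconvolve, threshold both channels by Otsu's method and divide touching particle signals by watershed. Anything wholly enclosed by the filled membrane mask goes into the tally. Friday's table will list objects per cell, with the medium stated and a note that one object can contain more than one particle.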